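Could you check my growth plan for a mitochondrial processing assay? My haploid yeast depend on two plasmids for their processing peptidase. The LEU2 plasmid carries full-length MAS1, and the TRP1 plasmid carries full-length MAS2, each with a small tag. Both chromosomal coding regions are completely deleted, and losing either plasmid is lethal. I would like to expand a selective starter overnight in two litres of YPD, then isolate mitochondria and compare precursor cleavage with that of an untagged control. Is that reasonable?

A hasty answer would mistake this for a split-gene strain and send you to dropout medium for a danger you do not face. That danger arises when two plasmids carry overlapping parts of one essential gene. Recombination can then recreate the whole gene, freeing the cell from one plasmid and letting it outgrow its neighbours. Such cultures must stay under double selection right up to harvest.

Your plasmids carry two different genes, and each is already complete. There is no divided gene to repair, and neither subunit can do the other's job. Every growing cell must keep expressing both, which is exactly the state you want to assay.

Go ahead with YPD. Pick a fresh colony, grow your selective starter, and inoculate the two litres so that the culture is still in logarithmic phase the next morning. Treat the untagged control identically. Isolate mitochondria from both on the same day, use equal amounts of mitochondrial protein, and compare the conversion of precursor to mature form over a time course.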